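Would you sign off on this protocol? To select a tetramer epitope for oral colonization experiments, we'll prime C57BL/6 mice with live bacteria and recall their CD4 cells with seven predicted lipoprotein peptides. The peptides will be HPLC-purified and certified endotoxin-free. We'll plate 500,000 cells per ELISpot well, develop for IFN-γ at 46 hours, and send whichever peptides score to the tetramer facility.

Spurious spots from dirty peptide are the standard objection, and your purity specifications deal with that. I am more troubled that you immunize against everything and then look for seven particular things. T cell expansion is probably parcelled out among all the available epitopes, so even a vigorous response can leave very few cells for each. Your seven would be sharing with the rest of the bacterial proteome. The evidence is limited, but priming with bacteria, live or killed, can fail to reveal an epitope that makes a useful tetramer. You might have nothing to send despite holding the right peptide.

I'll sign once the peptides go into the mice and the bacteria, killed, go into the wells. Give each group one peptide, 100 µg subcutaneously in incomplete Freund's adjuvant with 25 µg LPS, and keep one group on adjuvant alone. Harvest on day 12 and add irradiated naive splenocytes as presenters. Peptide-only wells will tell you whether the cells expanded, and a titration of whole killed bacteria will tell you whether those cells see the naturally processed protein. Send the facility only candidates that exceed the adjuvant group in both, once no-antigen counts are subtracted.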